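A fly geneticist might assume that the domain swap which makes the receptor Robo1 uncleavable would do the same for Robo3. In cultured cells, Robo3 is still cut, for unknown reasons, and loses a partner that raises its surface level. Weak signalling could then be wrongly blamed on lost cleavage.

A microbiologist might assume that mutating a small RNA breaks one contact with its messenger. If those bases pair at two sites, both break, and repairing just one can make real pairing look false. In each case, the altered part has a job that the design overlooks.

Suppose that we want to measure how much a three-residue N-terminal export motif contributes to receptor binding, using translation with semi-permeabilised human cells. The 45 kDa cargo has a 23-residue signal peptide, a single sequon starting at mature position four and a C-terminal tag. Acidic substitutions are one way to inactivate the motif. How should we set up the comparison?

The motif, like the swapped domains and the pairing bases, may have a second job: providing acceptable surroundings for glycosylation. Losing the sugar could exaggerate the motif's role, as with Robo3. It could also obscure a real effect, as with the RNA, since removing a nearby glycosylation site can strengthen crosslinking. Here, though, we can remove the second function from both sides of the comparison.

Acidic residues between the cleavage site and an intact sequon can prevent glycosylation without preventing cleavage, while a working motif permits both. This is not seen with every protein, so check each cargo.

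1. Build wild type, the acidic mutant and acceptor-to-glutamine versions of both. Add an uncleavable glutamine construct to identify retained signal peptide.
2. Compare proteinase K-protected bands, letting the 26 kDa marker run off.
3. Suspect glycan loss if the mutant matches both cleavable glutamine standards, 2–3 kDa below wild type.
4. Digest with Endo H. Wild type should drop, and an unglycosylated mutant should not.
5. If the glycan is lost, confirm that the glycan-free standard binds, then compare motifs in that background.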